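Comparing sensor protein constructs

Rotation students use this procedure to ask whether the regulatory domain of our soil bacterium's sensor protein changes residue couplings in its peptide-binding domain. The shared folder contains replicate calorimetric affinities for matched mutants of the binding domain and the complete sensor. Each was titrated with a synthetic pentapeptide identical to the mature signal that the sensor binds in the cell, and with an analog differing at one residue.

1. Use the existing peptide data. Truncated, labeled ligands need a longer counterpart because their distal couplings can disappear on extension. This signal is complete and carries no dye, so that control is unnecessary.

2. Calculate RT ln[(protein-mutant Kd × peptide-mutant Kd)/(wild-type Kd × double-mutant Kd)] to measure nonadditivity. Negative values mean extra weakening.

3. Subtract the binding domain's result from the complete sensor's to isolate the regulatory domain's contribution.

4. Propagate replicate errors, since eight affinities enter each difference, and interpret the differences that clearly exceed them.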